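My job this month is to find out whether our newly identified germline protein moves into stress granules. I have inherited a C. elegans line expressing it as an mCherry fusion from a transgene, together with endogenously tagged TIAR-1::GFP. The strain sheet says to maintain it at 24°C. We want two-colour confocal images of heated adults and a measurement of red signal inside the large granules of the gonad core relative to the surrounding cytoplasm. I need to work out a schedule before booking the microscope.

I can only measure enrichment if there are large granules to measure, and that depends on how the worms grow up. Following the strain sheet would preserve the red signal, but I should then expect large core granules in fewer than one heated animal in ten. With rearing at 20°C, most should have them. I could easily mistake diffuse mCherry for a protein that is not recruited, particularly as oocyte granules and hsp-16.2 induction would both tell me the heating had worked.

My experimental animals must therefore spend their whole lives before the shock at 20°C. I have no grounds for thinking that a short cool spell would do instead.

First I'll see whether the mCherry fusion remains visible at that temperature. If it fades, I need a knock-in for our protein. Next I'll hatch larvae at 20°C, with plenty of food and a thermometer on the shelf. L1s plated on Monday should give mid-L4s to pick on Wednesday, and these will be ready after a further 18–20 hours at 20°C.

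On Thursday, half go into a 31°C water bath for three hours on sealed, seeded plates, and half stay behind. My booking must begin as the bath ends, since about four hours of recovery erases the granules.

A pilot on these two groups will set my size boundaries. I'll then use the green channel to label cores as containing large, small or no granules, skipping P granules around nuclei and treating oocytes separately. Only if large granules are present in most heated worms and rare in the others will I divide background-corrected red intensity inside them by that of nearby cytoplasm. Empty cores would send me back to the rearing record and genotype first.

This temperature effect is known for just one heat regimen, so I'll image some 24°C siblings to check it myself.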